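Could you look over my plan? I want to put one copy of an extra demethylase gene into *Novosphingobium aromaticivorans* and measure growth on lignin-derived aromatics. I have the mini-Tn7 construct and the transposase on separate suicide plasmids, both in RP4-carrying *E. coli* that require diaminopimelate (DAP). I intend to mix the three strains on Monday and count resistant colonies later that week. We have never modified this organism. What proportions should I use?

Add a fourth strain, a DAP-auxotrophic helper carrying pEVS104. Two donors alone give erratic recovery in your species and sometimes none in *Rhodobacter sphaeroides*. The helper improves both despite duplicating the donors' RP4 functions, although nobody knows why.

Adjust washed cultures to OD600 3. Combine 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Pellet, mate on DAP agar for four hours at 30°C, and select without DAP.

If recovery stays poor, try pre-expressing tnsABCD from a curable plasmid, though that benefit is known only for *Rhodobacter*.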